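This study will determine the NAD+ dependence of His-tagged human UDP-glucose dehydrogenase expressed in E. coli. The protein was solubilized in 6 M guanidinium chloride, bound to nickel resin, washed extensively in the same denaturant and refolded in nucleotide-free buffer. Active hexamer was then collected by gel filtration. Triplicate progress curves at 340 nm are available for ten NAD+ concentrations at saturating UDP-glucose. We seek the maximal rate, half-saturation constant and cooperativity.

Rates will be analyzed without further treatment of the enzyme. When purified from E. coli in its folded state, this protein retains UDP-4-keto-xylose, which causes a lag, raises apparent Km values and calls for an alkaline borate wash. Retention requires an intact binding site. Our material was unfolded and washed in guanidinium, so host nucleotide has already been removed. We will take linear slopes before 10% substrate depletion, fit v = Vmax[S]^h / (K^h + [S]^h), and report all three parameters with confidence intervals. Mild negative cooperativity will be considered normal.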